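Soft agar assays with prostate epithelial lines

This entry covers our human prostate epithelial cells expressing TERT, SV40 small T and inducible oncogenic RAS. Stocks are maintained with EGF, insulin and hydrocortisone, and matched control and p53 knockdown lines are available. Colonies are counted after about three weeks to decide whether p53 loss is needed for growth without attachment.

Counts from routine medium alone could make p53 seem irrelevant, because constant supplements may let controls form colonies too.

1. Wash cells in supplement-free medium to limit carryover.
2. Omit EGF, insulin and hydrocortisone from both agar layers and the overlay for three days, with RAS induced, to suppress p53-intact colonies.
3. Resume complete medium with inducer on day 3 so that colonies can expand.
4. Run continuously supplemented wells alongside, because the evidence comes only from mammary cells. Adopt the schedule giving few control and many knockdown colonies, and report any deprivation.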